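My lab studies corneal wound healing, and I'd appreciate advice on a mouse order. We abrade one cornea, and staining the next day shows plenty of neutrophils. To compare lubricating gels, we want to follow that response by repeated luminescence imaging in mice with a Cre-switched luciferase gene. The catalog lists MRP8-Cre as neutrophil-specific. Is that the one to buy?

I would start with LysM-Cre. MRP8-Cre can leave a neutrophil-rich uveitic eye indistinguishable from its healthy partner during live imaging, possibly through skin glow, and the same skin surrounds your corneas.

That guidance is tentative and comes from uveitis, so let contrast in a few living, wounded mice decide. Since background drifts, score every session as (wounded eye flux − unwounded eye flux) / scalp fur flux. Commit only if scores clear baseline and sham levels and agree with flow cytometry. Count neutrophils separately, because LysM also labels monocytes and macrophages.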